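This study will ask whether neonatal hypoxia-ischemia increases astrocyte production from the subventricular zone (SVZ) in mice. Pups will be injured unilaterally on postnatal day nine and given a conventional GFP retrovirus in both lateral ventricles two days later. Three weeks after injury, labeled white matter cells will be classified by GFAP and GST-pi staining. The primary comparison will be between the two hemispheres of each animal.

Percentages alone cannot answer this question if the labeled totals differ. Rats injured on day six and injected on day eight have fewer labeled cells on the injured side. Mice on our schedule may do the same, so we will check before committing extra animals.

1. We will collect a few pups 48 hours after injection and a few at the endpoint. Hypoxia-only shams will show whether the contralateral hemisphere is a suitable baseline.
2. At both times we will calculate R, the injured labeled count divided by the contralateral count in matched sections.
3. If endpoint R is close to 1, we will sample equally. If it is low, we will start with about 1/R times as much injured tissue and see whether that supplies enough cells.
4. We will score GFAP-positive astrocytes and GST-pi-positive oligodendrocytes, with separate categories for weakly stained and double-negative cells. Each will be reported as a fraction and as a count per matched section.
5. We will calculate each fate's count ratio as R × (injured fraction / contralateral fraction), using endpoint white matter values throughout. This is the decisive quantity, since a doubled share means more cells only when R exceeds 0.5.
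6. We will count EdU-positive SVZ cells in littermates at injection time and stain labeled cells for apoptosis. A 48-hour R below the injured-to-contralateral EdU ratio will prompt a look at early death or delivery. A later decline in R could involve survival, proliferation or migration.

If the total falls while the astrocyte share rises, we can safely write, "Astrocytes formed a larger share of a smaller labeled population." If EdU counts fall in step with early R, we can add that loss of dividing progenitors is the likeliest reason for the lower total. Writing that depletion was proved, or that progenitors switched fate, would overreach, since different cells may have been labeled or survived.

We will report more labeled astrocytes only if their count ratio is convincingly above 1 across animals.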